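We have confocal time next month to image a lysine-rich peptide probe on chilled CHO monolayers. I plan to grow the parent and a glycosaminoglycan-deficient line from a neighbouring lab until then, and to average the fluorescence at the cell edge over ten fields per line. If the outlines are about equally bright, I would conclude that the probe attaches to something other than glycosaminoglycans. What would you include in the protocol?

A quick reading of equally bright outlines could dismiss glycosaminoglycans when they are exactly what holds your probe. The supposedly deficient coverslip might be covered mainly with cells that make heparan sulfate. One stock of pgsB-618 is known to shift from partly to mostly positive in a couple of weeks, so check your borrowed line however low its passage. If three-quarters of its cells bound like the parent, your field averages would retain just a quarter of the real difference. Probe images alone cannot tell you why a cell is bright.

When you seed the coverslips, seed a companion dish of each line. On imaging day, trypsinise those dishes, wait an hour, and stain for heparan sulfate. Run the cells through a flow cytometer with a viability dye and a control lacking primary antibody. You need a stained parent and a single mutant peak at background.

Do this now as well, to leave time for subcloning a mixed culture or obtaining a verified one. Quantify only those coverslips whose companion cells meet that standard.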